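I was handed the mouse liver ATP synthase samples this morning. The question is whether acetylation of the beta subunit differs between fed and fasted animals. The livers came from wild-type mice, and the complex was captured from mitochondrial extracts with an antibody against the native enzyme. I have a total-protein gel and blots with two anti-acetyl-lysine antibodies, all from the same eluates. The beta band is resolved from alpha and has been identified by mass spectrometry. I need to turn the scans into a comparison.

Before measuring anything, I want to know whether the beta subunit in these lanes represents the one in an ordinary liver. That would be in doubt if it had been expressed as a fusion. GFP, and possibly even a short epitope, on a protein's end can suppress its acetylation while the complex still assembles. In that situation I would want the subunit recovered untagged through a tagged partner.

These mice are wild type, though, and the capture antibody recognizes the native enzyme. No subunit carried a tag, and the antibody only met the complex after extraction. I have no reason to ask for a different preparation, so I will analyze the scans as usual.

I will check that the exposures are unsaturated, subtract local background, and divide each beta band's acetyl-lysine signal by its total-protein signal. Then I will compare those ratios between fed and fasted animals, treating each mouse as one replicate. I will report the two antibodies separately, because they may recognize different sites.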